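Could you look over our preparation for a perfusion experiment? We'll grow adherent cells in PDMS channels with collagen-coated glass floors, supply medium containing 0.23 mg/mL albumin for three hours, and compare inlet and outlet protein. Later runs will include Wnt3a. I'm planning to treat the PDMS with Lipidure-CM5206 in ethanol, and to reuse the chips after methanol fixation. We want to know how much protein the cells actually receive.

Apply the Lipidure at 0.5 wt% in 1:9 (v/v) absolute ethanol/chloroform. That lowers albumin adsorption on PDMS at your concentration and timescale. With ethanol as the only solvent, you can finish the coating and still have walls that bind albumin as though untreated.

1. Make up the solution in a fume hood, as chloroform is toxic. Start with a chip you can sacrifice and keep the contact short. The PDMS will swell, so check that it keeps its shape and stays on the glass.

2. Coat the working chips and remove all the solvent. Airing overnight and then applying vacuum is worth trying, although it is only a first guess at sufficient drying.

3. Autoclave the dry chips at 120 °C for 20 min, before adding collagen and cells.

4. Treat the floor separately in your thinking. The polymer protects only where it is present, and collagen-coated glass adsorbs Wnt3a. Even on coated PDMS, protection at growth-factor concentrations has yet to be shown. Perfuse your working Wnt3a concentration through a complete chip without cells, and divide outlet by inlet concentration to get recovery before you assign doses.

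5. Following methanol fixation, wash with ethanol and sterilise by heat. The albumin blocking survives several such cycles. Keep an eye on the next culture, because good blocking doesn't show that the fixative has gone.

If you have a strong reason to avoid chloroform routinely, prepare three channels: one coated from ethanol, one from the mixture, and one untreated. Dry, clean and sterilise them as above. Flow 0.23 mg/mL FITC-BSA in medium for 3 h, rinse with water, and photograph them with identical settings. Ethanol is acceptable if it matches the mixture for dimness and is plainly darker than the untreated control. If it is brighter than the mixture, drop it.

For your coming runs, coat from ethanol/chloroform.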